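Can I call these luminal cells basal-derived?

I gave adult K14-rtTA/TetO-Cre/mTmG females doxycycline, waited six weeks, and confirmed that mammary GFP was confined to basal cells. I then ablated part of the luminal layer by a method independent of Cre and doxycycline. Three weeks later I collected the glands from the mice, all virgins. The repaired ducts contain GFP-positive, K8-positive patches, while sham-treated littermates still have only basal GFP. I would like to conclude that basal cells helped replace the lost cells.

Yes, that is the reasonable reading, and you can quantify it in the ordinary way.

The known trouble with this driver arises when a trace runs through pregnancy. K14-rtTA/TetO-Cre can then apparently recombine the reporter in luminal cells without doxycycline. Small luminal clones at lactation therefore say nothing about ancestry unless they exceed those in never-induced mothers at the same stage.

Your mice were virgins at collection, so that source of label never came into play. The label was basal before injury and stayed basal in shams over the same interval. Luminal ablation is also a condition in which basal cells are known to produce luminal cells.

Score confocal sections so that thin green basal processes are not mistaken for luminal membranes. For each mouse, divide the number of GFP-positive, K8-positive cells by all K8-positive cells counted. Compare ablated and sham groups with mice as replicates, and give the basal labeling efficiency alongside. Report that basal cells contributed to luminal repair, keeping the claim to the injured gland.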